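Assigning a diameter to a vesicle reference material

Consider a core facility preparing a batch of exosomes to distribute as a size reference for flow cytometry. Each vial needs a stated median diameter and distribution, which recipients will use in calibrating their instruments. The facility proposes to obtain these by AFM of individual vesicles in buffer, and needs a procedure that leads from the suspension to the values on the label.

The most consequential choice is the surface that holds the vesicles. Covalent coupling to gold through an EDC/NHS-activated 1:1 carboxyl/methyl monolayer looks attractive, with a volume calculation to compensate for flattening. For some exosomes, however, the resulting diameter is around half that found on poly-L-lysine/glutaraldehyde mica, and lies further from electron microscopy and light scattering values. The mica also captures more of them and gives greater heights. An undersized reference would pass its error to every calibration that used it.

1. Cleave mica and cover it with 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes. Rinse with PBS at pH 7.2.
2. Add 100–200 µL of 0.2% glutaraldehyde for 30 minutes, and rinse again.
3. Apply 15 µL of exosomes for 30 minutes. Rinse, and leave the surface under PBS.
4. Image within 24 hours. One serviceable arrangement is tapping mode with a 0.12 N/m cantilever.
5. Measure each vesicle's height H and its width at half height D, correcting the width for the tip.
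6. Estimate its suspended diameter as (D²H)^(1/3). Height alone is insufficient, since it is only about two-thirds of the width even on this support. Whether the attached membrane keeps its native properties remains an open question.
7. Size the same batch by electron microscopy. Light scattering is a poorer referee because large particles dominate its signal.

A facility wishing to retain an established surface should run it alongside the mica. Apply equal volumes of one stock, prepare each surface twice, and include buffer-only blanks. Use identical imaging settings and compare counts per area, heights and widths, since matching height-to-width ratios do not guarantee matching sizes. The established surface can stay if both agree and fit the electron microscopy. Otherwise the better-fitting one is used.

With no such evidence for an alternative, label the vials with the distribution from coated mica, checked by electron microscopy, and name the substrate on the certificate.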